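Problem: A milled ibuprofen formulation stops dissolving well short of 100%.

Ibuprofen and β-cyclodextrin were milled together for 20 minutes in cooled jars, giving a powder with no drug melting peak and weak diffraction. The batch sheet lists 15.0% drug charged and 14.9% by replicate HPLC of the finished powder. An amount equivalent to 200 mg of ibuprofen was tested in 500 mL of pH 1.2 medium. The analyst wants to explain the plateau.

Check first whether the medium can dissolve the whole dose. That usual step is the right one here. A false plateau can arise when milling degrades a low-melting or fragile drug and the powder is weighed by its recipe. This batch, however, assayed at about 99% of nominal after milling, so the intended dose went in and the nominal loading stands.

Ibuprofen is a weak acid and dissolves poorly at pH 1.2, which makes saturation the leading explanation.

1. Shake excess ibuprofen to equilibrium in the medium at the test temperature, with the same cyclodextrin concentration as in the vessel. Filter and assay it.
2. Multiply that solubility by 500 mL. A result near the mass dissolved at the plateau points to a solubility limit.
3. Collect and assay the solids left in the vessel. They should hold the balance of the 200 mg.
4. Rerun under sink conditions, with capacity for at least three times the dose, using less powder or pH 7.2 phosphate buffer.

Nothing here calls for a dose correction or a different preparation route.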